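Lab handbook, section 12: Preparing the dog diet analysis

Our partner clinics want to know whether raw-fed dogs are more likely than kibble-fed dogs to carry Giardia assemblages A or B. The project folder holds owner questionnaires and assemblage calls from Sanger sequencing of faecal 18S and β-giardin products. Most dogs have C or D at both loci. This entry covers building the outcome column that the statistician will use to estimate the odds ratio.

Code dogs with only C or D at these loci as undetermined until further testing succeeds.

1. Add glutamate dehydrogenase or assemblage-specific PCRs for every dog. Both existing assays often miss B in mixtures, even when their traces are clean and agree.
2. Check the panel on known DNA mixtures, because preferences vary with primers.
3. Enter 1 for reliable A or B at any locus, since other loci cannot outvote it.
4. Enter 0 only after assays able to reveal both have worked. Otherwise, carriers enter the comparison group and can distort the odds ratio.
5. Report undetermined counts by diet, because failures may be uneven.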